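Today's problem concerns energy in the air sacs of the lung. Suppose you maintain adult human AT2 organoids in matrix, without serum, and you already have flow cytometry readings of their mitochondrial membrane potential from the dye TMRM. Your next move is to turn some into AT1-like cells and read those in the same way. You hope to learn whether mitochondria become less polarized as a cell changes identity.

A hasty experiment could report lower potential in AT1 cells when it had really measured injury. Why? The standard recipe strips out Wnt activators and growth factors while inhibiting LATS. The markers look splendid, but adult organoids can shrink into vacuolated knots, and cells forced out of those knots may hold the dye poorly.

So take nothing out. Put the LATS inhibitor into the full expansion medium, and you still get strong AGER while the organoids go on growing. Give them a week, with fresh medium every two or three days. TRULI at 10 µM is a borrowed starting dose.

Be patient at harvest. Your untreated organoids fall apart in two to four minutes of warm TrypLE, whereas these may need half an hour. Pipette and look every four minutes, and stop once singles predominate. Wash cold, then rewarm before loading TMRM.

Gate on AGER, because AT2 cells persist, and remember that most positives are only partway to AT1. Metabolic readouts from this preparation still need validating, so show that an uncoupler clearly lowers the signal before you interpret any difference.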